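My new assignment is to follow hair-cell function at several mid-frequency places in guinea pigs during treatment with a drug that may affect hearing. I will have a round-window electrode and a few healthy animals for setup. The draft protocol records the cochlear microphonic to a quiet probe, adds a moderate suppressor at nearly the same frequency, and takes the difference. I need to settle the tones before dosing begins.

Close spacing might cost me signal. In chinchillas, it leaves a residual about 18 dB below the response to a 4-kHz probe, and a suppressor at 2.1 times the probe gives about 10 dB more. Guinea pigs could behave similarly, but I can't borrow those sizes.

I'll spend a few minutes trying both spacings at several neighboring frequencies in two or three healthy ears. The 55 dB SPL suppressor goes on the target frequency. The 30 dB SPL probe, from another speaker, goes either 43 Hz above it or at the target divided by 2.1. I'll subtract responses as vectors, estimate noise from half the difference between repeats, and set averaging from that floor.

Dependence on the suppressor's place plausibly carries across mammals, so I'll provisionally assign results there.

If only one spacing reliably clears noise by more than 6 dB, I'll use it. If neither does, I'll improve the electrode or averaging before dosing. If both do, I'll take the 2.1 ratio.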